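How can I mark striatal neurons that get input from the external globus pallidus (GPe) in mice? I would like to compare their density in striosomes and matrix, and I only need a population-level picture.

Pilot AAV1-Flpo in GPe (7 × 10^12 vg/mL) with a Flp-dependent reporter in striatum. You might expect the huge return projection to dominate, but in male rats the label is nearly confined to matrix, like GPe boutons. Forward transfer is likely, with selective retrograde uptake still possible.

Findings vary by lab, and yours is another species, so compare equal-area counts against anterogradely labeled boutons and FluoroGold in separate mice. If those references differ and the virus follows the boutons, report putative recipients. Otherwise, switch methods.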